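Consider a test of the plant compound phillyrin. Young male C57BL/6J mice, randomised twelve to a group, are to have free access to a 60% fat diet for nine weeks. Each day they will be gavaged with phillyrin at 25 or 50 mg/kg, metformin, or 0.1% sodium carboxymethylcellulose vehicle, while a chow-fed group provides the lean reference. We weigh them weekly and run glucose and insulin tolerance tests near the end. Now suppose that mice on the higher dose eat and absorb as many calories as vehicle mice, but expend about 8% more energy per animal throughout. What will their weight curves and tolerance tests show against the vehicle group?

I'll start with the calories going in. Daily phillyrin could put mice off their food, and even a 5–10% drop would rival the proposed effect. But intake and absorption are equal here, so neither appetite, spillage nor faecal loss can explain a difference. Absorbed energy must then be spent, stored or lost in urine, and urinary loss should be small in mice that aren't overtly diabetic.

If a vehicle mouse spends roughly 10–12 kcal daily, another 8% is about 0.9 kcal, or 55 kcal over nine weeks. Could the gap close as treated mice become lighter and cheaper to maintain? The increase is per animal and sustained, so that is already included. The missing energy comes out of storage, mostly fat, at roughly 8–9 kcal per gram of adipose tissue. That gives about 6 g, and lean tissue or water would have to rise implausibly to hide it.

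Less stored fat should mean less lipid in liver and muscle, and better insulin action. If insulin is dosed by weight, lighter mice receive less for similar lean mass, which could narrow the difference but is unlikely to reverse it.

I expect the higher-dose curve to separate gradually, ending roughly 5–7 g below vehicle and probably still above the chow group. Glucose should peak lower and clear faster in the glucose tolerance test, and fall further after insulin. Those improvements could follow entirely from being leaner, so they wouldn't establish a direct insulin-sensitising action.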